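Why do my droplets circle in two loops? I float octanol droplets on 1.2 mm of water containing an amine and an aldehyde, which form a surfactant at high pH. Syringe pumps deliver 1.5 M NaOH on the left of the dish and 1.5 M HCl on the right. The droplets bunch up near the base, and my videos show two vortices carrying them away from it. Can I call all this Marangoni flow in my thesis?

**Best answer:** Not yet. Feeds that concentrated can drive paired vortices at that depth with no surfactant forming, possibly through buoyancy, so movement away from the base doesn't identify the force.

Keep both feeds, their rates and the depth unchanged. Run once without the amine and once without the aldehyde. For each video, answer two separate questions: does the liquid circulate, and do the droplets bunch? Anything surviving both omissions doesn't need your surfactant. You may find it causes only the bunching. Compare loop speeds too, because it could still contribute to the flow.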